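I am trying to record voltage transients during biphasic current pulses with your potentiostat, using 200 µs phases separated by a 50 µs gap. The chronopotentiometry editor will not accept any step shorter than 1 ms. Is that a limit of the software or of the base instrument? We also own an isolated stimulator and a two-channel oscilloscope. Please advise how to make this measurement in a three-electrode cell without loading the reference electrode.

It is probably the base instrument's timing limit, since microsecond pulses usually require a fast module. Check your model's minimum step specification, but your stimulator and oscilloscope can already make this measurement.

1. Connect the stimulator between the working electrode and a large platinum counter, with the potentiostat disconnected.
2. Buffer the Ag/AgCl reference with a FET-input voltage follower of at least 1 MHz bandwidth, since even a 10 MΩ probe can load it.
3. Ground the oscilloscope and buffer supply common at the working electrode only. Record the buffer output on channel 1, inverted.
4. Record current on channel 2 across 1 kΩ between the working electrode and stimulator.

Read polarization about 10 to 20 µs into the gap, once the ohmic drop has vanished. If edges ring, shorten the reference lead.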